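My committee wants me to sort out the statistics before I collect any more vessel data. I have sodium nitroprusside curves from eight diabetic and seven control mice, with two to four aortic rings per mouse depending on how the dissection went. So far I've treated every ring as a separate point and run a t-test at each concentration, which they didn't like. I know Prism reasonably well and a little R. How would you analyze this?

I'd fit a curve to each ring, average the parameters within each mouse, and compare eight diabetic mice with seven controls. Rings from one animal aren't independent, so counting them separately inflates your n, and testing every concentration adds false positives.

1. Express relaxation as a percentage of each ring's precontraction. Apply the same exclusion criteria to both groups, and compare absolute precontraction too, since stronger tone can blunt relaxation.
2. In Prism, fit a variable-slope curve against log concentration, fixing the baseline at zero and leaving the maximum free. Inspect every fit. If curves don't plateau, use area under the curve over a common range instead.
3. Average pEC50 and maximum relaxation for each mouse. Use pEC50 because raw EC50 values are skewed.
4. Compare groups with Welch's t-test, reporting differences with 95% confidence intervals. Name a primary outcome, usually pEC50 for nitroprusside because maxima often approach 100%, or apply a Holm correction to both.
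5. Plot group curves from the mouse averages, alongside pEC50 with one dot per mouse. Report both mouse and ring numbers.

If your committee wants the rings kept in the model, use Prism's nested t-test, with one subcolumn per mouse. The R equivalent, using lmerTest, is lmer(pEC50 ~ group + (1 | mouse), data = d). This handles unequal ring numbers and will probably give a very similar answer.

If they want comparisons at particular concentrations, run a two-way repeated-measures ANOVA on the mouse averages, with the Geisser-Greenhouse correction and Šidák comparisons.

Before collecting more, calculate your sample size from the between-mouse standard deviation and the smallest shift that matters biologically. Your current numbers give about 80% power for a difference of 1.6 standard deviations, and extra mice will help more than extra rings. Get the committee to agree on that number in writing, and disclose the interim look, because adding animals until the result is significant also inflates false positives.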